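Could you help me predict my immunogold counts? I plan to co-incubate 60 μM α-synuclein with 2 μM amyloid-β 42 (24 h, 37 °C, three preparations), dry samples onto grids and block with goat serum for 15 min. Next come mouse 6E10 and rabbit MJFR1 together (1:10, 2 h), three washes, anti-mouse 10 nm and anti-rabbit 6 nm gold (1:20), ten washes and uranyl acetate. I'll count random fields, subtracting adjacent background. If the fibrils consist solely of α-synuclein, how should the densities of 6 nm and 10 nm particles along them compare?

The 6 nm gold reports rabbit MJFR1, which recognises the C-terminal region of α-synuclein. That region lies outside the fibril core and is repeated along the surface, so it should be readily labelled. The 10 nm gold reports mouse 6E10, whose N-terminal amyloid-β epitope is absent from α-synuclein.

One possible complication is amyloid-β that has not entered the fibrils but dries onto the grid. Material spread across the film raises both the fibril and adjacent counts, so local subtraction largely removes it. Preferential deposition on fibrils would survive subtraction, but amyloid-β is present at only one thirtieth of the α-synuclein concentration. Occasional patches are plausible, whereas labelling that rivals the α-synuclein signal is unlikely.

A second is antibody sticking to the fibrils, or the anti-mouse conjugate recognising bound rabbit antibody. The primaries are concentrated and the block is short, so some stray labelling is possible, and adjacent film would not fully account for it. To change the comparison, however, this binding would have to approach specific labelling of an abundant, exposed epitope despite the serum block and repeated washing. That is unlikely with ordinary species-specific conjugates. Fibrils made without amyloid-β and stained identically would measure this floor.

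Fibrils consisting solely of α-synuclein should therefore carry many 6 nm particles along their length, while the background-subtracted 10 nm density should be near zero, with some fields slightly positive and others slightly negative. The ratio should not be read as a molar composition, because the antibodies and gold sizes label with different efficiencies. Nor would this pattern alone prove that the fibrils are pure, since a small or buried amyloid-β component could escape detection.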